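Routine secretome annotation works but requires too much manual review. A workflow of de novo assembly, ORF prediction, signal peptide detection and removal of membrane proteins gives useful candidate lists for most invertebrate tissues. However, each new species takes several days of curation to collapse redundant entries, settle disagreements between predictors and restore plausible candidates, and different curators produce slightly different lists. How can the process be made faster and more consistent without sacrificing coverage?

Turn the curators' decisions into scripted rules that rank candidates, and review only the borderline cases.

Group isoforms by gene and cluster proteins with CD-HIT at about 95% identity. Choose representatives by completeness, then expression, retaining variants with different predicted localisation. Call candidates high confidence when SignalP and Phobius agree and DeepTMHMM finds no helix beyond the signal peptide. Ignoring helices that overlap the signal peptide prevents many needless rescues. Keep predictor disagreements and 5′-truncated ORFs with secreted homologues in a second tier, which preserves coverage.

Starts predicted too early can make signal peptides look like membrane helices. Before discarding proteins with a helix near the N-terminus and no signal peptide, trim to the nearest methionine before that helix and rerun Phobius. Flag new positives as second tier until homologues support the start, since trimmed membrane anchors can also pass.

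Run this in Snakemake or Nextflow with fixed versions, and tune it against two or three previously curated species. Limit manual review to second-tier entries that are highly expressed or headed for experiments, and log each decision so that recurring ones become rules.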